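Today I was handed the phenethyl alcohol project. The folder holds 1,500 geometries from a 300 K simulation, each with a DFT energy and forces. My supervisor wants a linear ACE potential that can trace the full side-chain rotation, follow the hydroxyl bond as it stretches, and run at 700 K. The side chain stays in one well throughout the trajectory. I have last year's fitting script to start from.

All three requests leave the data, so I need to think about what governs the surface out there. The script subtracts the mean energy. In a body-ordered model that is a physical claim: only the one-body terms survive when atoms separate, so I would be declaring loose atoms as stable as the alcohol. Even a simple rotation could then run downhill where it should climb.

My first job is therefore to compute isolated carbon, hydrogen and oxygen with the folder's DFT settings, as a triplet, doublet and triplet respectively. These energies E0(Z) become my fixed one-body terms. With N_Z atoms of each element, my targets are E_total − Σ_Z N_Z E0(Z), which should be several eV per atom below zero. I'll remove both the centering and the free intercept, since either would undo this. If the fitting library subtracts references itself, it gets raw totals.

Close contacts are unsampled too, so I'll put an inner cutoff on the many-body basis and let a low-degree pair basis supply repulsion.

Then I'll fit energies and forces jointly by minimizing ‖Ψc − t‖² + λ‖Γc‖². Here Ψ and t are the weighted design matrix and targets, and c holds the coefficients. The diagonal Γ approximates each basis function's pth derivative as Σ(n^p + l^p) over its radial and angular indices.

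I expect the old script to win narrowly on held-out frames, and I mustn't be swayed. I'll tune λ and p against extended DFT torsion and stretch scans as well as validation error, giving up some force accuracy if that removes spurious dips.

Finally, I'll check unused scans, run at 700 K and recompute snapshots. Support for this reference choice is limited, and indirect for hot dynamics, so I may need hotter training frames. Without fragment data, I won't promise a quantitative dissociation energy.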